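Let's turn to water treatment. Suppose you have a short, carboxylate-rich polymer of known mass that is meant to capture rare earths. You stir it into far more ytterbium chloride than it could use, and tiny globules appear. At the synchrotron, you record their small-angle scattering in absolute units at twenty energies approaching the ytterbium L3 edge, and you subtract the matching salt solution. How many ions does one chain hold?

Put a separate salt phase inside your model globule, alongside the polymer complex and water. Why? Your subtraction dealt with salt at the bulk concentration, but any that gathered in the globules is still there. If the polymer is the only owner you offer that metal, your answer can be an order of magnitude too high.

So call polymer·Ybₓ phase one and YbCl₃ phase two. Each number density, n, is volume fraction times mass density times Avogadro's number over formula mass. The metal density m is xn₁ + n₂. The contrast c is the electrons both phases supply per volume, less those of the displaced water.

Use the energy dependence to extract the nonresonant, cross and resonant curves. Fit them jointly as c², cm and m², each times the same lognormal-sphere factor. Your answer is x alone.

Now, that shared shape means the split depends on your density and fraction limits, so scan x, refit, and show how much those limits matter. The salt is an inference, and polymers are an extrapolation from peptides. Check by assaying a washed pellet.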